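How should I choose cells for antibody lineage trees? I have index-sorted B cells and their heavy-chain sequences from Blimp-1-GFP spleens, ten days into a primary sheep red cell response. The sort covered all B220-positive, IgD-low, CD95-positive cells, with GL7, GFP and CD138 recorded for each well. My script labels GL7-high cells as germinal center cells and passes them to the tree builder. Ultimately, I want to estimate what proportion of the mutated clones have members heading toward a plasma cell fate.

Add the GL7-low or negative, GFP-bright wells to your GL7-positive wells before building any trees, and leave out the GL7-negative, GFP-dim wells. Germinal center cells seem to lose GL7 as Blimp-1 increases. Your filter therefore removes mutated cells that are further along, and a clone whose only sampled differentiating members lie there would be wrongly scored as having none. Admitting every well would add mostly germline dim cells, probably of extrafollicular origin.

Set GFP positivity against wild-type germinal center cells, and use the appearance of CD138 to help separate bright from dim. Check the indexed B220, CD95 and CD138 values to remove conventional B220-intermediate plasma cells, but never filter on CD138 alone.

Support for this pattern is limited, so check every fraction, including the excluded ones. For productive sequences, calculate 100 × germline mismatches ÷ bases assessed, using quality scores of at least 30. Most cells in a retained fraction should exceed the background from follicular B cells. Then rebuild the trees and count the clones with reporter-positive members, treating germinal center origin as an inference.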